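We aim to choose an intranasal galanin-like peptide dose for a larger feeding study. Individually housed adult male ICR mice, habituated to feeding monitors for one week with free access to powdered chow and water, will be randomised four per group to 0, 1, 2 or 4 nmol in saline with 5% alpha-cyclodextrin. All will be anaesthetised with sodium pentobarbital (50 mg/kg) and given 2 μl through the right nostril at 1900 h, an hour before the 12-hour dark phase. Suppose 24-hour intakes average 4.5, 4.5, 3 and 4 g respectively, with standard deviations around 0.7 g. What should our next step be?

The obvious reading is that 2 nmol is the best candidate, reducing intake by 1.5 g, or a third. The standard error of a difference is about 0.5 g, so this is three standard errors and narrowly survives correction for three comparisons with vehicle. The 1 g gap between 2 and 4 nmol is less secure and does not establish a U-shaped response.

Pentobarbital could delay feeding early in the night. However, every group receives the same dose, anaesthesia lasts roughly an hour or two of the 24, and controls ate a normal 4.5 g. To create this pattern, it would need to interact strongly with 2 nmol but little with either neighbouring dose, which is unlikely.

The reading therefore holds, and we will take 2 nmol into the larger study against identically anaesthetised vehicle controls. Because the best result in a small pilot tends to overstate the effect, we will plan for a reduction nearer 0.8–1 g, requiring roughly 10–14 mice per group.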